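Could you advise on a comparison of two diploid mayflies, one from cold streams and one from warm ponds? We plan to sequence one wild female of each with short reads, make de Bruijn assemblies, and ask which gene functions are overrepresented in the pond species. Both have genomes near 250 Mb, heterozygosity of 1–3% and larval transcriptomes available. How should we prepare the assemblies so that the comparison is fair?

You will be subtracting one catalogue from another, each compiled from paired, slightly mismatched sources. If the pairs are consolidated more successfully in one catalogue, that bookkeeping difference looks like a difference in content. Using identical settings doesn't prevent it, because the inputs differ.

Should the pond assembly fragment, its alleles would probably be listed as additional genes, and you might credit warm water with enlarging those families.

In heterozygous nematodes, shattering can follow one small parameter change and leave an assembly about half again as long, though missing real sequence. The evidence is limited, so treat this as something to test in mayflies.

Estimate each female's genome size and heterozygosity from raw k-mers, and assemble each at several settings, including consecutive values. Map her reads back, remove duplicates, and choose a contiguous assembly whose length, depth and SNP density fit expectations. Repeat the check for each interesting family, since extra length with depressed depth and heterozygosity suggests artificial expansion, and the opposite suggests collapse. Finally, run your enrichment test between assemblies of the same female, with the same 1 kb cutoff and false-discovery correction. Anything significant there is technical, so don't claim that category as a species difference unless depth and heterozygosity support the copy numbers.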